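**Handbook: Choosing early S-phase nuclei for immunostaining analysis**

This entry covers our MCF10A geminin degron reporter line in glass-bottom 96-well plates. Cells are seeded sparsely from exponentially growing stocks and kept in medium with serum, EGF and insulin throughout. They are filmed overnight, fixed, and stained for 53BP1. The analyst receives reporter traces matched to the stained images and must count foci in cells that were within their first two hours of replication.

1. Take reporter onset as S-phase entry, with no added delay. These cultures cycle continuously with mitogens present, so APC/C-Cdh1 inactivation and the start of replication fall close together. Detectable synthesis lags onset by about an hour in the first cycle after mitogen starvation, a treatment these plates never receive.

2. Locate onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) around the foot of the sustained rise. Fitting the bend avoids the late calls that a fixed brightness threshold gives in dim cells.

3. Subtract t0 from the fixation time and keep cells with values from zero to two hours. Moving this window later would discard the earliest replicating cells and admit ones beyond the intended stage.

4. Inspect a sample of the selected traces, because tracking errors can mimic a rise.

5. Count foci in the retained nuclei and record the selection rule. The match between onset and replication is approximate, so readers need to know how the group was defined.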